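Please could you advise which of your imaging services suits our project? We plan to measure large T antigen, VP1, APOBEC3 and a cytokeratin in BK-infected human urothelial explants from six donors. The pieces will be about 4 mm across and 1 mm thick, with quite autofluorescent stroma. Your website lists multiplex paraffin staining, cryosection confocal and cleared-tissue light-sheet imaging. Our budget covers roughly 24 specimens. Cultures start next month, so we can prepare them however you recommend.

Multiplex paraffin staining suits your project best, because it preserves urothelial morphology, measures all four markers in the same cells and leaves spare sections. Tyramide amplification with spectral unmixing should overcome the stromal autofluorescence.

- Allocate your 24 specimens as six donors, infected and mock, at about days 14 and 21. Prioritise day 21, since APOBEC3 appears later than viral proteins, mostly beside infected cells being extruded. Timing may vary, so check for extrusion in your first donor.
- Fix in 10% neutral buffered formalin for 24 hours at room temperature, flat between biopsy pads, then transfer to 70% ethanol for embedding on edge.
- Send spare infected and mock pieces for optimisation alongside tonsil, and tell us your antibody clones, since many cannot distinguish APOBEC3A, B and G.

Cryosection confocal is the fallback if an antibody fails in paraffin, so freeze a spare piece in OCT. Light-sheet is worthwhile only if you need the three-dimensional shape of infected foci.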